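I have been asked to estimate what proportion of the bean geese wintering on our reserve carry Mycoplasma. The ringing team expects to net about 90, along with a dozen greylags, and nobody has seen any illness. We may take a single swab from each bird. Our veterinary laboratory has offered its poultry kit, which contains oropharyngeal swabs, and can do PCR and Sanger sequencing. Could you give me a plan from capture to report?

Spend your single swab on the cloaca. The poultry kit is intended for mycoplasmas of the airways, whereas those of geese are associated with the cloaca and reproductive tract. That holds for healthy wild birds as well as farmed or sick ones. A flock can be mostly positive at the cloaca while only a few percent test positive in the throat, and no PCR can find DNA that the swab never collected.

1. Ease a sterile synthetic swab 1–2 cm into the vent and turn it against the wall, so that it picks up lining as well as faeces.
2. Put it in PCR-compatible transport medium, keep it cool, and freeze it the same day at −20 °C or below. These handling details are customary and have not been optimised.
3. Run a genus-specific 16S rRNA PCR with an internal amplification control, since faecal inhibitors can make a carrier look negative.
4. Test positives with the specific PCR for M. anserisalpingitidis first, as it is the likeliest species, and then for M. anseris, M. anatis and M. cloacale.
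5. Sequence the 16S product of any positive that matches none of them. Geese can carry unnamed mycoplasmas, so do not write these off as false.
6. Confirm several M. anserisalpingitidis results by partial rpoB sequencing.
7. Report positives divided by birds tested, separately for each goose species and swab site.

The evidence is limited and comes mostly from dead birds, so rely on the direction of the difference more than its size. It is firmer for your bean geese than for your greylags. If you can obtain fresh hunted carcasses, swab both sites and compare how many are positive only at the cloaca with how many are positive only in the throat. Describe your result as carriage, since finding DNA shows neither disease nor transmission.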